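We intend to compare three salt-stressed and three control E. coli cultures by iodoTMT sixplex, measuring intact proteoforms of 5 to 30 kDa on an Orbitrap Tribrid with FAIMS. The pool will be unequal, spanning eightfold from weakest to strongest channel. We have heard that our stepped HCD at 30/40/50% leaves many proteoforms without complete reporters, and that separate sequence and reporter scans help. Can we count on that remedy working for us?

Yes. With this organism, mass range, label, channel spread and instrument, separate scans roughly double the number of proteoforms quantified. The method follows from what a proteoform must pass through to produce a result.

First, it must be identified from backbone fragments. Call the number identified N. Second, it must contain cysteine, since iodoTMT attaches there. Call that fraction c. Third, it must show all six reporters. Call the fraction of cysteine-containing identifications that do so f. The number quantified is then Q = N × c × f.

With stepped HCD at 30/40/50%, f is only about 0.25. The likeliest reason is that energies chosen to read the backbone leave most reporters attached. Ratio accuracy appears nowhere in the formula, and a control mixed from one lysate can give faithful ratios while Q stays low.

Two scans reduce N to about 0.7 of its former value but raise f to about 0.6. If c stays similar, these round figures multiply Q by 0.7 × 0.6 / 0.25, which approaches twofold. The gain in completeness comfortably outweighs the lost identifications.

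To put this into practice, acquire a CID scan at 25% normalized collision energy and an HCD scan at 80% for each precursor. Identify the proteoform from the CID spectrum and take its reporter intensities from the HCD spectrum. Retain it for quantification only if it contains cysteine and has signal in all six channels. Then compare stressed and control channels within that set, and report Q as the yield.

Some tagged proteoforms will still be incomplete, perhaps because their lowest channels are undetectable or because release remains limited. Cysteine-free ones stay unquantifiable at any energy. Budget for Q to be a quarter to a third of N, and run your salt comparison with 25% CID plus 80% HCD.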